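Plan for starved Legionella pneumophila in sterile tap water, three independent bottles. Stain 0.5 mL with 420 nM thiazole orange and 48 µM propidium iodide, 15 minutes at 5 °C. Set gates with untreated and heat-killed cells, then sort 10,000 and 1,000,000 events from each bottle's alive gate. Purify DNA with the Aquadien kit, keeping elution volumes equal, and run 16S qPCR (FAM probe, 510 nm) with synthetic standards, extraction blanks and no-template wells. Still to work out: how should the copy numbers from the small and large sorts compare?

I'm comparing two sorts from the same gate and bottle, so copies per cell and the share of events that are really cells should cancel. What differs besides cell number?

The large sort brings about a hundred times more thiazole orange, which binds DNA and fluoresces near the FAM channel, while the synthetic standards have none. That error wouldn't cancel, so I need its size. Even the whole staining tube holds only about 0.2 nanomoles, and sorting leaves most free dye behind. A million genomes amount to only a few nanograms of DNA, which can carry roughly picomoles of dye at most. Binding is reversible, purification removes more, and only part of the eluate enters each well. I'd expect low nanomolar levels or less, well below the concentrations at which intercalating dyes are routinely used in qPCR. Baseline subtraction should handle any faint starting fluorescence.

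Recovery could also differ, since the large sort arrives in millilitres of sheath fluid and the small one in tens of microlitres. Proportional losses cancel, but fixed losses or reagent background would affect the small sort more. Still, with three 16S copies per genome, 10,000 cells supply roughly 30,000 copies. Even modest recovery leaves hundreds per well, comfortably above ordinary background, which the blanks will reveal.

I therefore expect the large sort to give about 100 times as many copies, a difference of two logs or roughly 6.6 cycles, in each bottle. Nominal totals are around 30,000 and 3 million copies, with measured values probably lower through sorting and extraction losses.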